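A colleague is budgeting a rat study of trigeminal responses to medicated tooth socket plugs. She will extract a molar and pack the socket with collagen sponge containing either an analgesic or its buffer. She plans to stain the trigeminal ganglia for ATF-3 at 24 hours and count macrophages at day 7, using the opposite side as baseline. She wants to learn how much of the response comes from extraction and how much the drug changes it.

Reporting a rise shared by both groups as the response to extraction could hide an effect of the plug. Beside the rat spine, buffer-soaked collagen raises ganglion macrophages beyond surgery alone, although early ATF-3 rises similarly either way. A socket plug might do likewise, and ATF-3 cannot rule that out. Compare macrophage counts after extraction alone with those after extraction plus a buffer plug. That measures the plug's contribution whether collagen, buffer or both are responsible. The budget should cover about five more rats for day 7, with their sockets left empty.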